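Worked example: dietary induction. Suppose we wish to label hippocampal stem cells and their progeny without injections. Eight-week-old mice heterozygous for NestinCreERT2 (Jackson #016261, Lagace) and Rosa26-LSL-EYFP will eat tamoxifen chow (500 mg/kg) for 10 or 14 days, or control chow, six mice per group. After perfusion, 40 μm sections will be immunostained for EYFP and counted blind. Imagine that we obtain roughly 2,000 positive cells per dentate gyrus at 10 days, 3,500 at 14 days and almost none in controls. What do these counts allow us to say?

Tamoxifen allows CreERT2 to remove the stop cassette in cells expressing the nestin transgene, after which those cells and their descendants permanently express EYFP. The nearly empty controls show that recombination without tamoxifen and background staining contribute very little.

We might ask whether the driver also labels cells outside the stem cell lineage, which control chow would not reveal. This depends on the line, since some nestin drivers recombine extensively in mature hippocampal cells. The Lagace line is comparatively restricted, with forebrain labelling concentrated in the subgranular and subventricular zones. Our counts also come from the dentate gyrus itself, so occasional cells in CA1 or CA3 would not enter them. Stray labelling is not a plausible source of thousands of cells here, and we can reasonably read them as stem and progenitor cells and their progeny.

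The 14-day group has about 1,500 more labelled cells per dentate gyrus, a 75% increase. Because the label is inherited, this total includes both further recombination and division of cells already labelled during the extra four days. Both contribute to the population we set out to mark.

The counts therefore show that tamoxifen chow induces substantial, tamoxifen-dependent labelling of the hippocampal stem cell lineage without injections. Ten days is sufficient to label roughly 2,000 cells per dentate gyrus, and 14 days yields about 1.75 times as many.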